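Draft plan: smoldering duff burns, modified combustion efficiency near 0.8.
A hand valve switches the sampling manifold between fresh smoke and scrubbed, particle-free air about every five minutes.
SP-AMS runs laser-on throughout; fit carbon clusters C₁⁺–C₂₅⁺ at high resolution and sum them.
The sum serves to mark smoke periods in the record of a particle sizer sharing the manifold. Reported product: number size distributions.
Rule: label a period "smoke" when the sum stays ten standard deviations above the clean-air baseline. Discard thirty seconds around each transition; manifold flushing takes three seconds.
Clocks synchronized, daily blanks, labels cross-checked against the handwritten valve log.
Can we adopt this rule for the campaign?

Summing carbon clusters is a way of measuring refractory black carbon. It works for soot because soot absorbs the infrared laser, heats until it vaporizes, and yields bare carbon ions. Duff smoldering at a combustion efficiency near 0.8 makes very little soot. Its particles are overwhelmingly organic and absorb weakly at that wavelength, so the usual source of the signal may be nearly absent.

Would the sum then stay at baseline? In the usual configuration, the heated tungsten vaporizer remains in place while the laser runs. Organic particles evaporate there, and electron ionization produces some C₁⁺, C₂⁺ and C₃⁺ among their fragments. These are a small share of the spectrum, but fresh smoke supplies so much organic mass that they should stand far above particle-free air.

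That contribution would spoil a black carbon measurement. Here, though, the sum only marks when smoke is in the manifold, and the reported distributions come from the sizer. A carbon ion from organic smoke marks that interval as well as one from soot. The larger clusters may add mostly noise, which the baseline standard deviation already includes.

The exception is an instrument with its tungsten vaporizer removed. Particles lacking an absorbing core would then largely pass undetected, and real smoke could miss the threshold. Does that call for a separate trial? The planned comparison with the valve log would expose it on the first burn, as it would any weak smoke periods, and the log would still identify the affected sizer data. Nothing would be irretrievably lost.

Could clean air be labeled smoke? Thirty seconds of exclusion is generous against a three-second flush, and lingering vaporizer background should be small beside fresh smoke. Gases escaping the scrubber are strongly discriminated against by the inlet and pumping. Ten standard deviations makes chance crossings negligible, while daily blanks and synchronized clocks cover drift and misalignment.

Adopt the rule as written for labeling smoke periods, a job that does not require the carbon to be refractory.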